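A null allele is meant to show what an animal does without a gene. In fruit flies, a classic deletion in the receptor gene draper leaves neuronal pruning mostly normal, suggesting a backup receptor. But that allele still makes some protein, and a true coding null disrupts pruning consistently.

Knockdown can mislead similarly. Cells depleted of most of their SIRT1 can still gather the protein at a DNA break, possibly because one site needs very few molecules. Normal repair then leaves its importance untested. In both cases, a process seems independent of something that was never fully removed.

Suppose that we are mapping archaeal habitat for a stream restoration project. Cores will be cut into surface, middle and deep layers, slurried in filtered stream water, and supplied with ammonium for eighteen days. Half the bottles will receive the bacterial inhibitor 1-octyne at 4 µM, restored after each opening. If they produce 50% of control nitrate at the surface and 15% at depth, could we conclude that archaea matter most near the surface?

Here too, whatever continues after a disabling treatment is assigned to another agent. Octyne stands where the deletion and knockdown stood, nitrate replaces pruning and repair, and archaea are the presumed backup. Surviving bacterial activity would inflate their share, most of all where inhibition is weakest. Unlike the geneticist, however, we have no clean null available, since acetylene stops both groups. The remainder must be estimated.

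Replenished octyne can leave sediment bacteria substantially active, and can work less well in shallow layers. The evidence is limited and the cause untested, but the entire gradient could arise this way. For each layer, run uninhibited, octyne, acetylene and no-ammonium treatments, with initial and final counts of both groups' amoA genes, which mark ammonia oxidizers. Where bacteria multiply and nitrate accumulates under octyne, fit the treatments together, giving each layer its own surviving bacterial fraction. Until then, label the map "octyne-resistant nitrification, possibly including bacteria".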